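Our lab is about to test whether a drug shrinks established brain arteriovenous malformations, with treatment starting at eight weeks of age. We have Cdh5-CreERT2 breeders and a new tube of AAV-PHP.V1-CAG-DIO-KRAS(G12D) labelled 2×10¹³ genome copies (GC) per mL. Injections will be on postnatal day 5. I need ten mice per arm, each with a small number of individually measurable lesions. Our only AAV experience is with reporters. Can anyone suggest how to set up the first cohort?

Choose your dose by how many lesions you want, which puts you at about **3×10⁷ GC per pup**. The working relationship is mean count ≈ dose/(1.6×10⁷ GC), so that buys roughly two per brain in mice that can reach adulthood.

It will look absurdly small beside your reporter doses. Those have to light up much of the tissue, while you need just a couple of initiating events in an entire brain, and newborn endothelium may be particularly responsive. Even dropping to 1×10⁹ GC would leave you with close to 60 lesions and losses before treatment.

Here is how I would proceed.

1. Run a pilot with this tube at 1×10⁷, 3×10⁷ and 1×10⁸ GC, following counts, spacing and survival through your final treatment age. The relationship is not well established, and titres vary between facilities. Another injection age, capsid, promoter or background would need its own calibration.

2. For the middle dose, prepare 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. Make a 1:100 dilution, follow it with a 1:10 dilution, and add 15 µL of that to 85 µL of diluent.

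3. Give anaesthetised pups 10 µL retro-orbitally, plus 100 µg subcutaneous tamoxifen in corn oil at the same time. Cre-positive controls get empty vector and tamoxifen.

4. Calculate enrolment as mice needed/(survival × fraction with suitable lesions). Poisson statistics predict that about 85% will have at least one lesion and 57% at least two. Assuming 80% survival, that means 15 or 22 Cre-positive pups per arm, respectively. Add a few and revise after the pilot.

5. Search whole brains, since a 300–500 µm lesion could sit anywhere. Verify arterial feeders and draining veins in some animals with latex infusion and clearing.

6. If lesions number in the dozens or pups die near weaning, go down tenfold or more. Check the spleen and spinal cord for haemorrhage too.

Bear in mind that a drug response under viral KRAS overexpression may not predict the response in patients.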